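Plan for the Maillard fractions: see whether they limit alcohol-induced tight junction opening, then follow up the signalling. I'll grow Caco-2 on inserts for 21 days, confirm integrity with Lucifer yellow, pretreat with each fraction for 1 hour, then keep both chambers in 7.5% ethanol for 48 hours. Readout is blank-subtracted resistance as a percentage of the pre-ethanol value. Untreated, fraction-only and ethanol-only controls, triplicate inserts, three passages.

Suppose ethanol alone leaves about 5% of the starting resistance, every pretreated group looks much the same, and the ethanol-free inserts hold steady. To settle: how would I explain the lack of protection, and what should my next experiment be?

A resistance of 5% means that almost no barrier remains, so I first ask whether there is still a living monolayer. Ethanol at 7.5% by volume is about 1.3 M. Differentiated Caco-2 cells can generally tolerate that for around an hour, with largely reversible junction opening, so I wouldn't blame the concentration alone. But I am applying it to both sides for 48 hours. That much sustained membrane and metabolic damage is likely to kill and detach much of the monolayer, and even modest bare patches would short-circuit the resistance.

Could the fractions simply be inactive, or the pretreatment too short? Either is possible, but a fraction that completely blocked junction signalling would give the same reading once the cells died. The steady ethanol-free inserts show that the cultures and fractions are not causing the collapse, while the initial Lucifer yellow test only shows that the barrier started intact.

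I would explain the result as a probable cytotoxic floor effect, which leaves protection of tight junctions untested. My next experiment would be an ethanol-only dose and time course, using roughly 2.5, 5 and 7.5%, with readings at 15, 30, 60, 120 and 240 minutes at constant temperature. I would pair resistance with Lucifer yellow flux, live/dead staining, ZO-1 or occludin staining and recovery over 24 hours after washout, including the original 48-hour condition to confirm the cell loss. I would choose an exposure that lowers resistance by roughly 30 to 50% while leaving the cells viable and able to recover, probably near one hour at 5 to 7.5%. Then I would retest the fractions, keeping them present during the challenge, and pursue signalling only for those that protect.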